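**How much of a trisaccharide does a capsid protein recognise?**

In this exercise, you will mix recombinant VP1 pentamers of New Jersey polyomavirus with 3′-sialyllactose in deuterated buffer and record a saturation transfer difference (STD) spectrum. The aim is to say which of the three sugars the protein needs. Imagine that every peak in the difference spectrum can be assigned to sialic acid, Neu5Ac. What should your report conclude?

The tempting answer, that Neu5Ac is enough, fails for this protein. Although galactose is absent from the spectrum, it provides nearly a third of the surface buried in the crystal complex. The reason for its silence remains unsettled.

Sufficiency must be tested by taking the neighbour away and by changing the linkage. Prepare two more samples, each with 27 µM protein, and saturate for 2 s. To the first, add 2 mM 2-O-methyl-α-Neu5Ac. To the second, add 1 mM each of 3′- and 6′-sialyllactose, which you can distinguish by their Neu5Ac equatorial H3 shifts. With this VP1, only the 3′ isomer responds. Add 3′-sialyllactose to the glycoside tube to confirm that the protein is active, and run the 6′ isomer by itself to exclude competition.

Describe each negative as no detectable binding at the concentration used, since weaker binding could escape notice. Naming a minimal ligand would take more, such as a disaccharide test backed by a structure. In your report, propose a ligand that retains galactose and its α2,3 linkage to Neu5Ac.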